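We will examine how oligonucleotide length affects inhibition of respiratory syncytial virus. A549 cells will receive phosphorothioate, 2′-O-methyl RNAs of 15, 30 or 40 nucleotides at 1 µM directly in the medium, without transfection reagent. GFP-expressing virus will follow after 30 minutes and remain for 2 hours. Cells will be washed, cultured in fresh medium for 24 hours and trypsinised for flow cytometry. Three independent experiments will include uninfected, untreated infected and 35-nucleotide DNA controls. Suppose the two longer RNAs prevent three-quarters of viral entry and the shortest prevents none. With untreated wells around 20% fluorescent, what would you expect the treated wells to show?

I start from what the cytometer detects, which is GFP made inside a cell after the virus has entered and expressed its genome. Virus stuck to the surface won't give a comparable signal, and the oligonucleotides are unlabelled. If they blocked nothing, I'd expect about 20% green cells in every infected well.

Could they lower the signal by another route? Phosphorothioates are sticky, and longer ones more so, so I wonder about toxicity or suppressed expression after entry. But that would have to push many infected cells below the gate. A 2.5-hour exposure at 1 µM without transfection delivers little to the cytosol, and 2′-O-methyl groups tend to dampen innate sensing. I expect little effect, and the lack of transfection is no obstacle to blocking entry from outside.

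Could the effect disappear after washing? Progeny virus could spread once the inhibitor is gone, but RSV needs most of a day to produce much progeny, and newly infected cells then need hours to turn green. At this harvest I'm mostly counting the first round, and modest spread would scale with the starting infection anyway.

That leaves multiple entries into one cell, which I can calculate. Assuming random infection, 20% positive corresponds to about 0.22 successful entries per cell. A quarter of that is 0.056, which gives about 5.4% positive, barely different from simply dividing by four.

So I expect roughly 5–6% fluorescent cells with the 30- and 40-nucleotide RNAs, and about 20% with the 15-nucleotide RNA, against near zero in uninfected wells. The remaining green cells should be about as bright as those in untreated wells. The reduction of roughly three-quarters would faithfully reflect the supposed block in entry.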